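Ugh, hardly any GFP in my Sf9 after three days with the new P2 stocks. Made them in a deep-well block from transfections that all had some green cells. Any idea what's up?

Most likely the P2 stocks are low in titer. A few green cells show that transfection worked, but the virus may not have spread much before you harvested, leaving too little to amplify.

The quickest check is to infect healthy Sf9 at 1 million/mL with a few P2 stocks at 1:10, 1:100 and 1:1,000, alongside their P1 stocks, a known good virus and uninfected cells. Use a format you trust, and check GFP, count and diameter daily for three days.

1. If only the largest doses work and the other cultures keep dividing, the titer is low. Reamplify with 1 to 2% P1, or up to 10% if it is weak, and harvest about 48 hours after division stops. Dilute the cells if they pass 2 to 3 million/mL, since dense cultures amplify poorly.
2. If P1 works better than P2, suspect the amplification block, usually settling or poor aeration. Uninfected cells should double about daily in it, but infected Sf9 swell and sink faster, so also check infected wells for sediment right after stopping the shaker. For 2-mL, 96-well blocks with round wells and U-bottoms, start around 0.5 mL at 1,200 rpm on a 3-mm orbit, with humidity and a breathable seal.
3. If the good virus also fails, suspect the cells or GFP detection. Check the filters and use a fresh mid-log culture above 95% viability. If everything works in this test, your original expression culture was the problem.
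4. If cells swell and stop dividing but only the control virus turns them green, you may be amplifying virus without the insert. Restreak the bacmid colonies, check by PCR for both insert and empty bacmid, and retransfect. Further passage tends to make this worse.

Have a look at your current cultures first. Small, crowded cells support low titer, and splitting them back to 1 million/mL for another two or three days may bring up the GFP.

If you have to start over, give the transfections five to seven days, until most cells are green (in blocks, watch for evaporation beyond day four), and amplify a few in flasks as insurance.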